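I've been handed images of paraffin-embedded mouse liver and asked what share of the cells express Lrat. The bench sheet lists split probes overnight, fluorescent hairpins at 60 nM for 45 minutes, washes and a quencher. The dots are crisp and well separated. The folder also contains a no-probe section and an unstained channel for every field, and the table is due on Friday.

Each true dot forms as hairpins polymerize on bound probes. Given a whole night at 60 nM, spare hairpins can also produce false dots, and then I'd try 6 nM overnight to curb them while keeping useful brightness. But these slides were amplified for just 45 minutes, the conventional short condition for counting. Only the probes sat overnight, and the dots are already clear, so I have no reason to dilute. I'll exclude autofluorescent cells, count around nuclei, check my cutoff against the control and images, and report the share.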